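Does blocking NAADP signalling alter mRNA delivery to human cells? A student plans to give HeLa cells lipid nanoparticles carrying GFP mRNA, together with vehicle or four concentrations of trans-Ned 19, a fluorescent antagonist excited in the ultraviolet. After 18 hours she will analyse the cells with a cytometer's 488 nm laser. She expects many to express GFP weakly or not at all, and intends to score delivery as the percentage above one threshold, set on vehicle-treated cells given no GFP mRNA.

Question 1. A cytometer counts every cell above a threshold as positive, whether or not its signal comes from GFP. Why does that matter here?

Many of her cells will lie near the threshold, where a little added brightness changes their classification. In mouse CD4+ T cells, trans-Ned 19 increases the signal in the GFP channel even when the UV laser is off. HeLa cells on her instrument may or may not do the same, but the compound's listed excitation cannot rule it out. If they do, negative cells will cross her threshold and be recorded as successful deliveries. That could create an apparent improvement or conceal a real decline.

Question 2. How can she find out whether her measurement is affected?

The essential step is to compare drug with vehicle in cells that contain no GFP. She should give HeLa cells the same nanoparticles carrying an mRNA for a nonfluorescent protein, and add either vehicle or the highest drug concentration. The medium, 18-hour exposure, harvest, washes and detector settings should match those of the real samples. She then sets a threshold on the vehicle tube and applies it to both. Either a displaced distribution or a larger percentage above the threshold shows interference.

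Question 3. What should she do with the answer?

If the tubes agree, her single threshold stands. If they differ, matching thresholds to doses is a reasonable choice, without being a guarantee of greater accuracy. She prepares the GFP-free cells at all four concentrations alongside the samples, and acquires everything without the UV laser or BUV395 channel. She places each threshold by the same rule, such as the 99.5th percentile of the corresponding control, and uses it only for GFP samples at that concentration. Background and a real effect can occur together, so if delivery still rises with those thresholds, she should follow up the increase.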